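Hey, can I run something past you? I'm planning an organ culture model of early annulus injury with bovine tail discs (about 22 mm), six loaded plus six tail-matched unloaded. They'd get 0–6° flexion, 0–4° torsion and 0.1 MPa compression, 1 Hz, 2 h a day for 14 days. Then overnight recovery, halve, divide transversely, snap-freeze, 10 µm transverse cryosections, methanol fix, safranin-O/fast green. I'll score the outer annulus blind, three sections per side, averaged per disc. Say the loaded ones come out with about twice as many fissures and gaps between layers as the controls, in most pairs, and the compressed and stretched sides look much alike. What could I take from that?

My first thought is that frozen annulus readily splits between lamellae at 10 µm, so some of the gaps will come from cutting. But the controls meet the same knife and methanol, and a shared background would shrink the ratio. To manufacture a doubling, cutting would have to treat the groups quite differently, which seems unlikely if each pair is frozen together and cut in the same orientation. Loaded tissue might tear more easily, but that would itself suggest that loading had weakened it.

I also wonder whether the groups reach the freezer equally hydrated, since ice opens spaces. Two hours at 0.1 MPa should expel only modest amounts of water, and overnight recovery should restore much of it. Any remaining difference would probably leave the controls wetter and more prone to ice gaps, which works against your result.

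Do the similar sides point to an artefact? I don't think so. Torsion shears the whole circumference, while flexion stretches one side and bulges the other, so both could be damaged. Six discs could also hide a modest asymmetry.

I would take this as reasonable evidence that the combined loading disrupts or weakens the outer annulus relative to unloaded culture, supporting its use as an early structural injury model. I would report a roughly twofold relative increase, without assuming that every gap was open before sectioning. You could say that no side preference was evident, but the design cannot tell you which loading component was responsible.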